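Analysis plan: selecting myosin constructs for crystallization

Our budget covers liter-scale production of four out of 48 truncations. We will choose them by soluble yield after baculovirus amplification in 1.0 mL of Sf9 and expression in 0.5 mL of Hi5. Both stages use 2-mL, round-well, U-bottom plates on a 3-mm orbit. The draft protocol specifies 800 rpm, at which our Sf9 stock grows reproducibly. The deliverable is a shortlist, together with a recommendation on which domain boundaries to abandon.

The shortlist is only meaningful if the cells stay suspended, so all plate stages, including transfection and amplification, will use 1,200 rpm. At 800 rpm, both Hi5 and infected Sf9 are liable to settle. Stock growth does not test this, since a cell that swells by 25% sinks about 1.6 times faster. A useful truncation could be abandoned merely because its virus stock was weak.

1. We will confirm the orbit diameter. Acceleration is a = (2πN/60)² × d/2, with N in rpm and d in meters. At 3 mm, the change raises it from about 1.1 to 2.4 g.
2. We will test 1,000, 1,200 and 1,400 rpm on Hi5 at 0.5 mL and visibly swollen Sf9 at 1.0 mL. This local check is needed because the target comes from a single laboratory, with no established upper limit.
3. Immediately after stopping, we will look for sediment and count the upper liquid before and after resuspension. An increase indicates settling. We will retain 1,200 rpm if it leaves no sediment, maintains viability and keeps seals dry, and otherwise adopt a speed that does.
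4. Plates will carry breathable seals and remain at 27 °C and about 70% relative humidity. Each incubation will last no more than four days to limit evaporation.
5. Several constructs will also be amplified and expressed in flasks. If plate titers or yields fall short, or replicates disagree, we will investigate settling first.
6. A fluorescent infection marker will identify weak wells. Their stocks will receive a second amplification before expression is repeated.
7. We will rank constructs by mean soluble yield from well-infected, suspended cultures and advance the top four. A boundary will be abandoned only if it repeatedly performs poorly under those conditions. Other failures will be recorded as unresolved.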